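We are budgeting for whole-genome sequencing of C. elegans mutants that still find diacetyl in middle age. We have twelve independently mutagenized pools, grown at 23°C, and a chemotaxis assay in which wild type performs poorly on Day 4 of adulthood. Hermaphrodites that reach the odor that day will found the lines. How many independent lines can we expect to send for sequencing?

A pool contributes a line only if a selected mutant reproduces. If it yields m true mutants, each breeding independently with probability p, all fail with probability (1 − p)^m. Taking one line per pool, you can expect at most

12 × [1 − (1 − p)^m].

Counting every responder as a founder assumes p = 1, yet Day 4 hermaphrodites have almost no self-sperm left. Males are necessary, and brief early FUdR treatment gives more offspring than males alone.

Expose the F2 to 25 µM FUdR from 48 to 72 hours after egg preparation, then wash them onto seeded, drug-free plates. Select at 144 hours without azide, and mate each pool's responders with unmutagenized Day 1 males. Repeat on their F2 until the pool clearly beats wild type, then isolate and retest lines.

The gain has little supporting evidence, so estimate p yourself. Test pulsed and untreated wild type on Day 4, with and without males, counting offspring and fertile mothers. Budget from the pulsed, mated fraction, allowing for losses in later rounds.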